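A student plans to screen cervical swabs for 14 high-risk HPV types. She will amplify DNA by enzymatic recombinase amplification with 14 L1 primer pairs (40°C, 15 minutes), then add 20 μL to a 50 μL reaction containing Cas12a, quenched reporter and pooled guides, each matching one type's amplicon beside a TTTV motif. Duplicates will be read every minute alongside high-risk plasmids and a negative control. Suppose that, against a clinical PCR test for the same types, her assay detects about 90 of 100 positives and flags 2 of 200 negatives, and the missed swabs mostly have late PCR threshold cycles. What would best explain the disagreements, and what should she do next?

I'll follow one HPV template through the assay. It has 15 minutes at 40°C to be found by its primers and copied, while 13 other primer pairs compete for recombinase and can form unproductive products. Cas12a is added afterwards, so it cannot destroy the template prematurely. The amplicon remains stable during transfer, then meets a matching guide beside a suitable PAM and triggers reporter cleavage. An abundant target should get through easily, whereas a handful of copies may never produce enough signal. That fits the late PCR cycles of the missed swabs.

Could low-risk HPV or other microbes give false signals? They would need both to amplify and to match a guide next to a PAM. With only 2 of 200 negatives flagged, any such effect is small here, and it cannot explain the misses. Those two could equally reflect amplicon carryover during tube opening or borderline infections missed by PCR.

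I also wonder whether one type amplifies poorly, or has lost L1 through integration. If that were the main cause, I would expect misses concentrated in one type or including many swabs with early PCR cycles. The mostly late cycles favour low copy number, although detection limits may differ among types.

My reading is that the assay has about 90% sensitivity and 99% specificity against PCR, with most disagreements caused by a somewhat higher detection limit. She should dilute each of the 14 targets in negative swab extract to establish those limits, then retest and genotype the discordant swabs, sequencing the products from the two apparent false positives. If the misses fall near or below the limits, she can try more template, longer amplification or rebalanced primers, checking that the negatives stay negative.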